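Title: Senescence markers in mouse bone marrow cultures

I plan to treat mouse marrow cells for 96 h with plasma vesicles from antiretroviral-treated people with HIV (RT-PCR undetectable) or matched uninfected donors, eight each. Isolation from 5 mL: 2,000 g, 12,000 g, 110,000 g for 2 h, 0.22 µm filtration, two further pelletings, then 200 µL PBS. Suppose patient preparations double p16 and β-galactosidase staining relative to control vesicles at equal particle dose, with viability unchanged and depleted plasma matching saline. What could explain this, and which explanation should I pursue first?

HIV particles would pellet and pass the filter alongside your vesicles, so virus deserves a quick calculation. A detection limit of roughly 20–50 RNA copies per mL allows at most about 50–125 virions in 5 mL, among probably billions of particles. A mouse cell would rarely meet one, and it lacks receptors that HIV can use. Neither infection nor virion protein could plausibly double your markers.

Antiretrovirals can also stress cells, but dissolved drug is left behind at each of three pelletings. Depleted plasma retains most of it and does nothing, which argues strongly against both free drug and soluble cytokines. Material that travels with the pellet, including some lipoproteins and immune complexes, remains possible, although washing reduces it.

The cells themselves bind and engulf particles over the first hours, then have four days to respond. That is long enough to begin senescence, but the most avid consumers will be monocytes and macrophages, which can raise p16 and lysosomal β-galactosidase during reversible activation. Both arms experience culture stress and foreign human material, so those alone cannot explain the difference. However, patient vesicles could activate or enrich macrophages enough to double staining without changing viability. This matters considerably in whole marrow and much less in purified stromal cultures.

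I would first pursue the straightforward explanation, that patient vesicles carry different cargo, most likely host inflammatory proteins, lipids or RNAs, with vesicle-borne Nef a secondary candidate. Separate the preparations on a density gradient and check that activity follows the CD9/CD63/CD81 fractions and falls after their immunodepletion. In that experiment, identify the stained cells with CD45 and F4/80, and test for persistently reduced EdU incorporation after washout before calling the response senescence. Residual virions do not merit a separate investigation.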